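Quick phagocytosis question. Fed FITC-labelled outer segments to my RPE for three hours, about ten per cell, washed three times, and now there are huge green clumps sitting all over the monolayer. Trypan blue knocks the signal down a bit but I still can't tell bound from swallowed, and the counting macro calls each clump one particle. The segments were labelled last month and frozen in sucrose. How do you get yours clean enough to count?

Most likely the segments were already clumped when you added them, which is common after freezing and pelleting. Trypan blue quenches large aggregates poorly, so that would explain both problems. Look at a drop of your feeding suspension under the microscope: clumps there implicate the stock or thawing, while mostly single particles point to aggregation during feeding or inadequate washing.

Thaw a fresh aliquot, dilute out the sucrose and spin at about 2,400 g for five minutes. Resuspend thoroughly in a small volume with a P200 before topping up with warm medium. If lumps persist, let them settle for a couple of minutes and take the upper suspension. Recount afterwards and feed immediately. Ten per cell for three hours is reasonable. If the stock won't disperse, label a new batch and freeze it in single-use aliquots.

If the suspension looks clean, spread it evenly without swirling, then wash four or five times after feeding with PBS containing calcium and magnesium, which keeps the junctions intact. Quench with 0.2–0.4% trypan blue for ten minutes on live cells, since dye entering fixed cells can quench swallowed segments too. Include a well fed at about 17°C, where binding occurs with little uptake, to show how much surface signal survives.

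If quenching remains ambiguous, switch to differential staining. Fix in paraformaldehyde, leave out detergent, and stain with an anti-rhodopsin antibody such as 4D2 and a far-red secondary. External segments carry both colours, while internal ones are green only. Confocal z-stacks with a cell outline marker help settle doubtful particles.

For the macro, set the size range from images of well-dispersed segments, keeping the lower limit small enough to include phagosomes. Watershed separates touching particles but won't rescue huge clumps, so mask those out along with the cells beneath them. For your existing images, fluorescent area per cell in clump-free regions is usable as a rough pilot measure.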